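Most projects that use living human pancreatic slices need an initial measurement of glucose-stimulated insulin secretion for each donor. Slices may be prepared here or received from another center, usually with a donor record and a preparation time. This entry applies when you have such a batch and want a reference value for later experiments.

1. Book perifusion for about 24 hours after cutting or, for shipments, arrival. Cutting, and probably transport, briefly suppresses responsiveness, so earlier references flatter later results.
2. Meanwhile, culture at 30 °C on coated, gas-permeable dishes with protease inhibitors. These conditions limit hypoxia and self-digestion.
3. Perform the usual preincubation and flush afterward. They settle basal release but apparently cannot replace the day's recovery.
4. When setting up, also test neighboring slices immediately. The supporting evidence is sparse, and the best interval is unknown.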